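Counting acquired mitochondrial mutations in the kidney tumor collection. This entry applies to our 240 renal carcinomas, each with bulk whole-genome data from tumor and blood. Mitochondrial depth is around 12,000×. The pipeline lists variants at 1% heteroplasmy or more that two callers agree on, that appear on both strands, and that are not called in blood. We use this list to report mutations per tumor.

Count at 5% unless the spectrum supports going lower. Systematic errors can pass all our filters and inflate counts severalfold.

1. Build a reference from two-caller variants above 5% in tumor and below 1% in blood, with at least two supporting reads per strand. Drop positions 513–525 and 3105–3109, which are error-prone.
2. Plot substitutions by strand and trinucleotide context, expecting mostly heavy-strand C>T and light-strand T>C. Separate the control region, because its bias reverses.
3. Repeat for 1–2%, 2–3% and 3–5%, because pooling can hide a bad bin. This is the deciding check: fading strand bias and extra transversions, especially T>G, point to artifacts.
4. To gauge the damage, calculate (p − r)/(1 − r), where p and r are the T>G fractions in the bin and reference. This approximates the minimum artifact share, assuming real mutations share one spectrum.
5. Lower the cutoff only if every added bin resembles the reference. Evidence for 5% is limited, so check each workflow.
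6. Compare burden and recurrent sites with independent cohorts. Report abnormal bins as unresolved, since they may also contain real mutations.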